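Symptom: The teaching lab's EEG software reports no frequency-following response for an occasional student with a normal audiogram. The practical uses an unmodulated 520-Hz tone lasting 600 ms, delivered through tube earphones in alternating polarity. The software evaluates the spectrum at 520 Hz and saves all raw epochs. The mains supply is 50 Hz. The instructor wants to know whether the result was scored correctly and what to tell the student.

Start with the stimulus. When a tone is amplitude-modulated, scoring only the carrier can overlook a healthy listener whose response appears at the carrier plus or minus the modulation frequency. Those sidebands must then be examined, provided they avoid mains harmonics. This practical uses an unmodulated tone, so there are no sidebands, and 520 Hz is the correct and only target. Verify the standard analysis as follows.

1. Confirm that line noise misses the target. The closest harmonics here are 500 and 550 Hz, so it does.
2. Confirm that epochs are averaged as waveforms, separately by polarity, and that the two results are subtracted. A setting that adds them removes the response at the tone frequency.
3. Select a window within the sustained response that fits a whole number of cycles. A 500-ms window gives 260 cycles and 2-Hz bins. Turn off padding and compute the power spectrum.
4. Calculate the power at 520 Hz divided by the average power of 12 surrounding bins. Using 508 to 518 Hz and 522 to 532 Hz keeps line noise out of the estimate.
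5. Accept a ratio greater than 3.40. This is the 0.05 criterion for F(2, 24), which assumes a locally flat noise floor. Hold every student to it.
6. Check the rig by scoring silent recordings with the same epoch count, of which about one in twenty should pass over many runs. Then play the tone with the tube clamped. A peak that persists suggests leakage from the equipment.

If the student's ratio remains below the criterion, see whether muscle activity raised the noise or artifact rejection left too few epochs. Either is a reason to record again with the student relaxed. Otherwise, let the result stand as "not detected at 520 Hz," and explain that this does not show anything is wrong with their hearing.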